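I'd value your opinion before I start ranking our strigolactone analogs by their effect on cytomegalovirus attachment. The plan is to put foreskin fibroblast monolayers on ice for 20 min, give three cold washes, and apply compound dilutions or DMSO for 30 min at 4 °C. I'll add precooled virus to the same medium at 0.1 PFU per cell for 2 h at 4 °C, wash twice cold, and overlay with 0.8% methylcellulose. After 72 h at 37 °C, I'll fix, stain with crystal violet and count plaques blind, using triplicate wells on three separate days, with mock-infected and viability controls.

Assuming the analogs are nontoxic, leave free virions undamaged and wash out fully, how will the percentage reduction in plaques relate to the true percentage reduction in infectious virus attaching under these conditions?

The step everything rests on is the 2 h at 4 °C, since any virus entering then would let an entry inhibitor pass for an attachment inhibitor. Could enough get in to matter? Cytomegalovirus binds heparan sulfate readily in the cold, but penetration requires glycoprotein rearrangement and membrane fusion, which are strongly temperature dependent, and endocytosis is essentially stopped too. Your cells are chilled beforehand, washed cold and given precooled virus, so there is no warm interval at the start. To distort the comparison, a substantial share of the infections would have to begin in the cold, and under these conditions that share should be negligible.

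So what happens on warming? Unbound virus and compound have been washed away, and the bound virions enter undamaged into healthy cells. Each should have the same chance of starting a plaque in treated and DMSO wells, and that chance cancels when you take the ratio. At 0.1 PFU per cell, only about 5% of infected cells receive more than one infectious unit, so double hits barely bend the relationship. The methylcellulose then keeps spread local, so each discrete plaque traces back to an original attachment.

I'd therefore expect the percentage reduction in plaques to match the percentage reduction in attached infectious virus approximately one to one, within counting error. An analog that cuts attachment by 60% should give about 60% fewer plaques, and you can rank the compounds on that basis.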